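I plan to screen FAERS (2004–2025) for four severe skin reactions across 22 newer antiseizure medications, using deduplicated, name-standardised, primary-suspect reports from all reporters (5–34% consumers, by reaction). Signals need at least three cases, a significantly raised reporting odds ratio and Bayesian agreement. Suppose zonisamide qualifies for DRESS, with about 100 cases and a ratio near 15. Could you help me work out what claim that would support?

It would support the claim that zonisamide has a strong signal of disproportionate reporting for DRESS in FAERS. You could write: "Zonisamide showed a DRESS reporting signal (about 100 cases, reporting odds ratio about 15), meeting both frequentist and Bayesian criteria," and add the confidence interval.

The ratio means that the odds of a report naming DRESS are about 15 times as high when zonisamide is the primary suspect as in your comparator reports. With 100 cases, the 95% interval would be roughly 12 to 18. That is far above your threshold, and chance is not a credible explanation even across 88 drug and reaction pairs.

Since you include all reporters, it is natural to ask whether consumers could have labelled ordinary rashes as DRESS. To create this signal, such errors would have to account for most of the cases and be concentrated on zonisamide, because similar mislabelling across drugs largely cancels in the ratio. Suppose your highest consumer share, 34%, applied to these cases, and every one of those reports was wrong. Discarding them while leaving the comparator untouched would still give about 66 cases and a ratio of roughly 10. DRESS is also a specialist term that a patient is unlikely to use without having heard it from a clinician. Consumer reports therefore do not threaten this finding, and you can keep them in.

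The result also makes clinical sense, since zonisamide is a sulfonamide antiseizure drug with recognised serious hypersensitivity reactions. As with any spontaneous reporting analysis, the ratio describes reporting, so it does not give incidence, establish causation alone or mean that patients face 15 times the risk. You can present it as a robust pharmacovigilance signal that supports watching for rash, fever and organ involvement in the first two months or so of treatment.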